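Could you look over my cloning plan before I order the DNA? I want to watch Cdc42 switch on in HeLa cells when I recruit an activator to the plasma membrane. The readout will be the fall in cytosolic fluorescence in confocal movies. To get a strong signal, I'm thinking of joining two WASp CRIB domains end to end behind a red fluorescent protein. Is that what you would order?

Order a single WASp CRIB fused to dimericTomato instead. In HeLa cells expressing a recruitable Cdc42 activator, your end-to-end pair will already be at the membrane when the movie starts, leaving less to move when you stimulate. The dimericTomato version partly avoids this and responds about twice as strongly as a plain single domain.

Subtract background from your cytosolic readings and compute 100 × (1 − after/before), expecting to lose around a third of the signal. Delete the second CRIB from your map, swap in dimericTomato, and send the order.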